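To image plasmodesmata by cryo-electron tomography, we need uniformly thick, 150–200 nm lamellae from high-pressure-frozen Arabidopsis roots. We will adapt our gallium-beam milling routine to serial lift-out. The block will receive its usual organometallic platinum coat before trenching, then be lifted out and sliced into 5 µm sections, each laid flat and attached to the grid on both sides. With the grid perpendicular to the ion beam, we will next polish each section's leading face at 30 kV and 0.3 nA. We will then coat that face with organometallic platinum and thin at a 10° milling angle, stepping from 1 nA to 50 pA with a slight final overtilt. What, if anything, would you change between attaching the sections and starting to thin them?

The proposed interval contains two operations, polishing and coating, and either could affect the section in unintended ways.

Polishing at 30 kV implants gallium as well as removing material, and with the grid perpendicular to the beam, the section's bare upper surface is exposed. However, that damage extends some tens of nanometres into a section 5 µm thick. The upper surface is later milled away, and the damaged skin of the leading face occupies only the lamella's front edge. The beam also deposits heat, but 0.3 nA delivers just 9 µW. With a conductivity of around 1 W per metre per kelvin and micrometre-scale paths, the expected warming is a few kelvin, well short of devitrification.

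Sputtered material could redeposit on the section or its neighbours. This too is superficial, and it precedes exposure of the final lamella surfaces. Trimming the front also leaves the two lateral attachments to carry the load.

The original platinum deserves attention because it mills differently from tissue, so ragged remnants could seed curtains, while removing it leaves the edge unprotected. The need for a protected edge also applies to the polish itself. Its beam enters through the upper surface, which slicing exposed and the block's coat never covered. Relief on that surface could print down the leading face as grooves, and platinum laid over grooves could contain gaps that seed curtains during thinning. Milling the top away later would not undo this.

That argument establishes only a possibility. The finding that low current alone may fail to prevent curtaining, whereas capping the top first can help, is an empirical one that could not be calculated from these settings. The support is qualitative and laboratories disagree, so both the mechanism and the remedy remain uncertain.

I would nevertheless insert one brief deposition. Once the sections are attached, their tops should receive about 20 seconds of organometallic platinum with the grid perpendicular to the injector. Each leading face can then be polished through that layer as proposed, coated for about 60 seconds at the milling angle, and thinned. An initial run should include a few sections polished without the cap. Comparing the continuity of the front platinum band and the streaking behind it by cryo-TEM will show whether the added step is worth retaining.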